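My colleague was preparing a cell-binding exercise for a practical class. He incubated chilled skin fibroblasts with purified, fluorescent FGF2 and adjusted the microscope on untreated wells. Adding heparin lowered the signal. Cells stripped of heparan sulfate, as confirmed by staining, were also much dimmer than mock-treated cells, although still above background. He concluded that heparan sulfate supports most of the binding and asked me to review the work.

His reading is right. I would have questioned the imaging setup had he been adding extracellular vesicles. Heparan sulfate can hinder their attachment despite inhibition by heparin, and removing it can give around twice the binding in fibroblasts. Settings chosen on controls may then saturate. Reports on vesicles disagree, so anyone using them should check a digested pilot first.

Here the probe is purified FGF2, a small soluble protein whose binding to heparan sulfate is well established. There is no vesicle for the sugar coat to hold away. A ligand like this is exactly what one uses to show that digestion worked, and most of its signal should disappear. Untreated wells are therefore the proper place to set gain.

He can keep his settings and finish normally. He should apply one threshold within each experiment, express integrated fluorescence per nucleus, and summarize independent repeats as exp(mean(ln(stripped/mock))). A t-test of the log ratios against zero completes the analysis, and his conclusion can go into the class handout.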